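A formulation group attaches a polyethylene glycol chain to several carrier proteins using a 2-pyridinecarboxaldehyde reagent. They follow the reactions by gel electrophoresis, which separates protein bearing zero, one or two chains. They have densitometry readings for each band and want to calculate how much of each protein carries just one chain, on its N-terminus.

Bands arise because each attached chain slows migration, wherever it sits. Let p be terminal occupancy and q be occupancy at one other site. Assuming independence, the one-chain fraction is p(1 − q) + q(1 − p), and only the first term is wanted. If terminal chains detach faster, the misplaced share grows. Both occupancies depend on the protein–reagent pair, and evidence is too sparse to predict q. Therefore, run several reagents on every protein, before and after dialysis. A persistent two-chain band, pq, shows that q exceeds zero, so map the one-chain product's site or change reagent.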